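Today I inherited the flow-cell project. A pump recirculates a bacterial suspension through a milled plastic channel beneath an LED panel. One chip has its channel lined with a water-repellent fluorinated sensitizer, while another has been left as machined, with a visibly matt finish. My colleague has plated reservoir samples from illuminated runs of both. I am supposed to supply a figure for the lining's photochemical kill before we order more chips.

The usual move would be to subtract the unlined chip's log drop from the lined chip's, but that assumes both channels trap cells equally. Matt plastic may collect many, whereas a fluorinated lining can collect next to none. I would be correcting for trapping that the lining had already prevented, and selling its kill short.

I therefore need each chip type with the panel off as well as on, in at least three runs per condition. I'll keep machining, tubing, flow, aeration, temperature and timing the same. From reservoir counts I get L = log10(before / after), and my figure is (lined on − lined off) − (unlined on − unlined off), provided the losses are independent. Any capture by the pump tubing cancels within each bracket.

If the lined loop holds steady unlit, and lighting makes no difference to the unlined loop, the lining earns practically its full drop. I can't presume that, since support for reduced adhesion is slim and our channel could differ. A marked unlit loss would mean recovering the attached cells, plating them and comparing all survivors.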